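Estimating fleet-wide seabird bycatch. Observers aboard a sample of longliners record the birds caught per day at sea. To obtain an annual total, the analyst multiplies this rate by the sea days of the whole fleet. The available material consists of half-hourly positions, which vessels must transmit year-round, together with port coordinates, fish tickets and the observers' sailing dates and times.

Any proportional error in sea days passes straight into the bycatch total. Counting time between in-port positions is unsafe, because a transmitter can be silent for an entire call. Two voyages and the stay between them then become one. Flagging that voyage supplies no corrected time, and discarding it loses real effort.

Reconstruct the call instead. Subtract from each gap the travel time (d1 + d2)/v, where d1 and d2 are the distances to port at its ends and v is transit speed. Split when an inbound vessel reappears outbound with enough time remaining for a stop. Calibrate each port on known trips, using speed to distinguish passing traffic. Corroborate with fish tickets, rejecting ports the vessel could not have reached.

Place arrival d1/v after the last position and departure d2/v before the next. When using wide port zones, add average dock-to-edge times from complete tracks, by port and direction. Thresholds do not transfer automatically between fleets, so compare durations with the observers' times, allowing about an hour, before summing and multiplying.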